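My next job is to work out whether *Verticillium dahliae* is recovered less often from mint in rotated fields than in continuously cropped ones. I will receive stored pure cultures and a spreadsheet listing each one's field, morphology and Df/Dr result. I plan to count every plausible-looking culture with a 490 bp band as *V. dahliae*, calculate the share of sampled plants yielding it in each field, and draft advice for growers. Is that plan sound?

My comparison depends on the names, and the spreadsheet doesn't establish them. Cultures of *Gibellulopsis nigrescens* can look convincing and give the same band. If some are in my counts, and their frequency differs between cropping systems, they could create or conceal a rotation effect. Their all coming from mint doesn't help.

I shouldn't assume that this has happened, since the misleading band is known from one laboratory and its cause is open. I'll check our conditions with fresh extracts of two or three authenticated *G. nigrescens* isolates, at our top routine template amount and one tenth of it, beside *V. dahliae*, extraction blanks and water. If only *V. dahliae* amplifies, we can keep the screen, with a *G. nigrescens* control.

Growers will act on these identifications, though, so the positives need ITS1/ITS4 sequencing anyway. I'll align with trusted references, trim to one length and root the tree on *G. nigrescens* NR_149327, repeating unusable reads. I'll calculate the field proportions only after that, counting the cultures that group with *V. dahliae*.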